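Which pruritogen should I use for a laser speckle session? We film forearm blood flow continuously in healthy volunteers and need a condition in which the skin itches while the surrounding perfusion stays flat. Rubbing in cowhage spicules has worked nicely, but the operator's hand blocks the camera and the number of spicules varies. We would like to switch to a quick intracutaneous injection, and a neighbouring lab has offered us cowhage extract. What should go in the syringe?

Inject 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both itch without widespread flare, although BAM8-22 may leave a small red spot. Decline the extract, because cowhage is nearly flare-free only on spicules. Injected, it dilates roughly ten times the area, probably by reaching deeper mechano-insensitive C-fibres that drive the axon reflex, and your camera will see that just as a Doppler scanner would. The evidence is limited, so pilot your choice against vehicle and histamine on your own instrument.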